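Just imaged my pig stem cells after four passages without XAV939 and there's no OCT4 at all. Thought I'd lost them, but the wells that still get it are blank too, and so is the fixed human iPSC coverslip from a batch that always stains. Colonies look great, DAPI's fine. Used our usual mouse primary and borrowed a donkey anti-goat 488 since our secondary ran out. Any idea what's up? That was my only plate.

It's the secondary. Donkey anti-goat won't detect a mouse primary, which is why even your human control is blank. The stain says nothing yet about XAV939 withdrawal, and you can almost certainly restain the same plate. Keep it in PBS at 4°C and don't let it dry.

Borrow an anti-mouse secondary, ideally raised in donkey. Avoid goat antibodies and goat serum if possible, since leftover anti-goat could bind them. Try this on the human coverslip first, then do the plate once you see nuclear signal:

- Wash three times for five minutes in PBS.
- Block for 30 to 60 minutes in 5% donkey serum or 3% BSA with 0.1% Triton X-100.
- Reapply the OCT4 primary at your usual dilution overnight at 4°C. The original is probably still bound, but this is cheap insurance for your only plate.
- Wash three times, then add donkey anti-mouse at about 1:500 for an hour at room temperature in the dark. You can use 488 again because that channel is blank.
- Wash three more times, refresh the DAPI if needed, and image the wells with and without XAV939 at identical settings.

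If the coverslip is already mounted, use another from that batch. Should the control stay blank with the right secondary, try a fresh primary aliquot and check permeabilization and the 488 imaging settings. If only the wells without XAV939 are negative, the loss is probably real.

To get more from the plate, add a rabbit SOX2 antibody alongside the OCT4 and detect it with donkey anti-rabbit 568 or 647. Avoid goat primaries, which residual anti-goat 488 could pick up. If you have any live cells left from the withdrawal, keep feeding them and freeze a vial so you don't have to repeat those four passages.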